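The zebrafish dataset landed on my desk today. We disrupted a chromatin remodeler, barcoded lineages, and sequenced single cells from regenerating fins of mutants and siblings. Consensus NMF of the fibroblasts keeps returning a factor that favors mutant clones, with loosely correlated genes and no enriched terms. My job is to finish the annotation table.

Such factors can arise when cells each derepress different genes and NMF bundles them together. Writing "residual" would hide that variability. I will permute each gene across cells and refit, then ask whether high-usage cells correlate less with each other, and usage tracks within-clone spread better, than for the shuffled factors. Before writing "variability axis," I also want depth-matched agreement and independent evidence, such as ATAC entropy. Support so far comes from pancreatic cancer lines, so I will check another clutch for the same behavior, allowing its genes to differ.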